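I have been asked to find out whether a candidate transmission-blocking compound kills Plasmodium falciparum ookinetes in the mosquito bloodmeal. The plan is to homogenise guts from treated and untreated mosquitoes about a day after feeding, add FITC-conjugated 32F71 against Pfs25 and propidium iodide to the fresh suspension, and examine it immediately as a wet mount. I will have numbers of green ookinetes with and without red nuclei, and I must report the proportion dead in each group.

The antibody's name makes me pause, because 32F71 fails to show ookinetes in midgut sheets fixed with paraformaldehyde. Anyone counting invasion that way needs an infected cohort to test the stain, and Giemsa-stained serial sections in the meantime. My samples, however, never meet a fixative, and the parasites will be free in suspension. The antibody labels ookinetes in fresh homogenate. Nobody has settled why the sheets fail, but I do not need that answer to use a preparation that works.

The ordinary procedure will therefore do.

1. I will dissect both groups at the same interval after feeding and code the tubes so that I score them blind.

2. I will homogenise the guts gently and identically, since rough handling could damage membranes and add deaths of my own making.

3. I will add the antibody and propidium iodide at our usual working concentrations, protect the tubes from light and keep the delay before viewing equal between groups.

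4. I will look at homogenate from mosquitoes fed uninfected blood to learn what the fluorescent debris looks like.

5. I will scan each mount systematically, identifying ookinetes by their green outline and elongated shape before switching to the red channel. A red nucleus means the membrane has lost its integrity, and I will score that parasite as dead.

6. For each sample, I will divide the number of ookinetes with red nuclei by the total number of ookinetes scored. I will report the total too, and compare the groups across independent feeds.

Homogenising destroys information about where each parasite was, so I will make no claim about entry into the epithelium. I have only been asked what proportion are dead, and this assay answers that. I will run it unchanged.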